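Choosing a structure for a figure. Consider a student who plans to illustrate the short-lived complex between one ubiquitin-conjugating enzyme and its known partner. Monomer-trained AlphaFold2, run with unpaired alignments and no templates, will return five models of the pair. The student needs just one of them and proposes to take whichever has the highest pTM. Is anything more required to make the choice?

Nothing more is required. Confidence falls behind when models of many different transient heterodimers are pooled and sorted into right and wrong. There, interface energy after constrained relaxation discriminates better, although laboratories report differing results and the gain should be checked on solved complexes. Here, all five candidates represent the same pair, and within one complex pTM remains a good way to choose. Read the pTM of each model, sort from highest to lowest, and draw the top one, captioned as a prediction.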